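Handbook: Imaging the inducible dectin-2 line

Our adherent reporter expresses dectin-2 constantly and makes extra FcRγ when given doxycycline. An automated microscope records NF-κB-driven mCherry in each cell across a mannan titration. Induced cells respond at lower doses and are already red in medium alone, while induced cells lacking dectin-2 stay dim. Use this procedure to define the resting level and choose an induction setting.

Such redness probably arises when added adaptor amplifies weak binding to the culture's own glycans, so untreated fields may not be resting. Evidence is limited, so check your line.

1. Grow induced cells for 48 hours with 25 mM mannose, 25 mM galactose or neither, because old mCherry fades slowly.
2. Image after a 16-hour mock stimulation. Dimming specific to mannose, the competitor, supports recognition.
3. Confirm that an unrelated pathway still responds, since mannose affects metabolism.
4. Choose induction by maximal mutual information between dose and single-cell intensity, because brighter, more sensitive cells can distinguish doses less well.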